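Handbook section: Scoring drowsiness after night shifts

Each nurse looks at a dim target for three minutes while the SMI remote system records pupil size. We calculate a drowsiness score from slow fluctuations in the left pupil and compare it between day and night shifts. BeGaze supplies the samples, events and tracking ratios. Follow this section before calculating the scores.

1. Never approve a recording on tracking ratio alone. SMI exempts blinks, apparently however long, so dropouts can hide among them. A 98% recording can be missing more than a third of one pupil's trace, and bridging those holes flattens the fluctuations we score.
2. Calculate left-eye coverage, which exposes that loss. Divide the raw count of positive, non-blink samples by the sampling rate, then by 180 seconds.
3. Set aside recordings with blinks exceeding five seconds, because these suggest dropout or prolonged closure. This limit is provisional, so check it against both eyes' traces.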